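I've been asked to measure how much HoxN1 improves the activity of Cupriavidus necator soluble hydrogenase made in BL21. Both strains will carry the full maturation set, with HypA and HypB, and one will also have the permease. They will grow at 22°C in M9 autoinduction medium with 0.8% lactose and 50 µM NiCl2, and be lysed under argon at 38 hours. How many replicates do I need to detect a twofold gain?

Before counting flasks, I notice that the comparison takes place at just one level of the nutrient being transported. Two strains needn't share a best dose, so a single setting can catch one on its plateau and the other past its peak. Replication would only make that misleading ratio more precise.

At 50 µM nickel, I may be in just that position. The soluble enzyme can get by on 1 µM with or without HoxN1. At 25–100 µM, the plain strain tends to gain nothing, so extra metal is no substitute for the permease, while the permease strain can lose substantial activity. A two- to threefold benefit could shrink until I dismissed it.

I need to verify this locally, because other labs' findings conflict. Regulatory hydrogenase induced with IPTG can benefit from as much as 100 µM despite having a transporter, and the difference is unexplained.

My first flasks will therefore go into a dose series: both strains at 0, 0.3, 1, 5, 25, 100 and 500 µM, in triplicate, making 42 cultures. I'll log growth and U/mg, and find the lowest dose giving each strain its maximum. The scatter at those doses will set the replicate number for the final comparison, which I provisionally plan at 1 µM.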